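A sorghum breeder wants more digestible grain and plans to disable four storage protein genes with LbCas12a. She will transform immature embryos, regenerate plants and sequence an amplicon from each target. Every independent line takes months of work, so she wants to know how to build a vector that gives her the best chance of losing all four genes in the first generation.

Flank every crRNA with hammerhead and HDV ribozymes, and express the joined units from their own strong Pol II promoter, apart from the nuclease. Four diploid genes mean eight alleles, and one escape spoils a plant, so modest shortfalls compound. Self-processing does not guarantee enough editing: in rice, a compact array with only terminal ribozymes can leave most plants incomplete despite a dedicated promoter. Near-complete editing there takes both features together. Findings differ among laboratories and may not transfer to sorghum, so compare fully biallelic fractions using identical spacers and at least 30 lines per design.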